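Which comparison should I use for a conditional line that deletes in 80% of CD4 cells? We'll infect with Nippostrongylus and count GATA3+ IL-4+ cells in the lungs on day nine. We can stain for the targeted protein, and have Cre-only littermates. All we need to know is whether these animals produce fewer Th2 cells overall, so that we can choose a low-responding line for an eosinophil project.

Best answer: You have a mostly mutant population in a response that feeds on its own product. When the intact minority relies on that shared output, it can fail along with everyone else. In Th2 responses, cells that escape deletion can be dragged down this way, probably by scarce IL-4, concealing a cell-intrinsic requirement.

That misleads only if you use the escapers to ask where the gene acts. You are asking what the whole animal produces. A Th2 cell missing for lack of IL-4 counts just as much as one missing for lack of the gene, so the effect may occur without making your answer wrong.

Use the ordinary comparison between animals. Infect mutants and Cre-only littermates with the same dose, count total GATA3+ IL-4+ CD4 cells per lung, and treat each mouse as one replicate.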